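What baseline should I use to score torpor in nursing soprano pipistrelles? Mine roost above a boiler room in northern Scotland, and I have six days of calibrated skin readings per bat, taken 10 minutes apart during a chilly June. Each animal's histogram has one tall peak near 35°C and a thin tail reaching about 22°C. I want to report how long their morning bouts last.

Most people would start with each bat's modal temperature, and that works here. The mode misleads when bats stay cold so long that their commonest reading is a torpid one, which drags the cutoff down and hides bouts. Your peaks are near 35°C, so they represent warm animals despite the weather.

Subtract 3°C from each mode, giving about 32°C, and time every run of two or more readings below it. That margin is only a working convention, so vary it by a degree each way and report how much the durations move.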